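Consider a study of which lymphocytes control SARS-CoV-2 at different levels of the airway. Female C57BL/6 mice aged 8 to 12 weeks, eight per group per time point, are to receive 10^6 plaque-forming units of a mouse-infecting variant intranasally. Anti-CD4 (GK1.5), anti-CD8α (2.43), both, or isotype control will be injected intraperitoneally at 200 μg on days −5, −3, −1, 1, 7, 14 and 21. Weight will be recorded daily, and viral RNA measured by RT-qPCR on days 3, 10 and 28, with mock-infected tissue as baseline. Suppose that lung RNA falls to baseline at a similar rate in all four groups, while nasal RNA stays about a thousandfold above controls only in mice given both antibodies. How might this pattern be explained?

The pattern contains two findings: the lung clears viral RNA despite depletion, and the nose fails to do so only when both subsets are targeted.

The lung result could mislead if intraperitoneal antibody spared airway T cells or allowed them to rebound. Established tissue-resident memory cells can resist depletion, but these mice are naive, so their responding cells must come from lymphoid pools that these antibodies deplete efficiently. Three doses precede infection, and weekly maintenance leaves little room for recovery. Survivors would need to be numerous enough to clear the lung at a normal rate while failing in the nose of the same animal. That is unlikely, and the nasal effect shows that the regimen has functional consequences in the airway. Tissue flow cytometry with non-competing antibody clones would confirm its extent.

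The nasal signal could also represent residual RNA. However, a sustained thousandfold excess is more readily explained by continued production than by debris, although a claim of infectious virus would require culture.

The likeliest explanation is that the two sites have different requirements for clearance. In the lung, innate defences such as interferons and phagocytes, perhaps with T-independent antibody, suffice in this model. In the nose, where cooler temperatures may favour replication and weaken interferon responses, T cells are required, but either subset can compensate for the other. CD8 cells can kill infected epithelium, while CD4 cells can supply cytokines and antibody help. Only removing both eliminates this redundancy and permits nasal persistence.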